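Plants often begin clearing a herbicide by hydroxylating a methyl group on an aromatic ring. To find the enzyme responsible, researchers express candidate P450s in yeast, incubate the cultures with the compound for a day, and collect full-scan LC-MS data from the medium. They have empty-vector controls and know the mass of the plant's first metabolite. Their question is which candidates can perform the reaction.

A peak measures what remains at harvest. For the alcohol, this gives a simple balance:

Alcohol remaining = total substrate hydroxylated − aldehyde present − acid present − other losses.

Alcohol and aldehyde interconvert, because yeast has both dehydrogenases and reductases. Acid formation has effectively no return path. Given a day, the acid term can therefore consume nearly the whole balance, and an active enzyme can leave no detectable alcohol. The procedure follows from this.

First, calculate the parent ion after any ester hydrolysis and call it P. Confirm that hydroxylation would give a primary alcohol, since phenols and secondary alcohols cannot take this route.

Second, extract P + 15.995 for the alcohol, P + 13.979 for the aldehyde and P + 29.974 for the acid. Protonated chlorotoluron, at 213.079, gives 229.074, 227.058 and 243.053.

Third, allow for differing rates. Chlorotoluron can retain a hydroxylated product, whereas pinoxaden with CYP81s should be expected to give a small acid peak at 347.160. That expectation has limited support across strains and times, so keep both candidates for other compounds.

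Fourth, require the product to exceed empty-vector background, and identify it by fragmentation or a standard. Because the acid descends from the alcohol, it supports the initial hydroxylation, although the P450 need not perform every step. Sampling at 1, 3 and 6 hours may catch the intermediate, and feeding alcohol to control yeast tests the host's contribution.

Finally, consider that the total hydroxylated may be near zero because of the assay itself. Cells can oxidize an easy control substrate yet miss activity toward the target, possibly through poor uptake. Microsomes can likewise miss activity seen in cells. Run the easy substrate, but use both formats before declaring inactivity. Investigate disagreement by matching doses and measuring uptake, and obtain specific activities from microsomes with quantified P450.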